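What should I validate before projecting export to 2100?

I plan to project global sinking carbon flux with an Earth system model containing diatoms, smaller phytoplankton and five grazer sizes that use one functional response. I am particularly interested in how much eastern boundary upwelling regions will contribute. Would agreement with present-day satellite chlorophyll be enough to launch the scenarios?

Check coastal biomass by group too, since export depends on who is growing. One regional California Current model has diatoms scarcest under a shared low-prey refuge, even when chlorophyll looks reasonable. They dominate its coast when each grazer feeds only on prey exceeding 0.012·V^0.27 mmol C/m³, with V its volume in µm³.

Nobody can promise that globally. If your diatoms are lacking, test those thresholds in an upwelling column instead of strengthening the shared refuge. Expect few large zooplankton, which matters for fecal pellet export. If diatoms recover and chlorophyll, grazers and flux remain acceptable, adopt them.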